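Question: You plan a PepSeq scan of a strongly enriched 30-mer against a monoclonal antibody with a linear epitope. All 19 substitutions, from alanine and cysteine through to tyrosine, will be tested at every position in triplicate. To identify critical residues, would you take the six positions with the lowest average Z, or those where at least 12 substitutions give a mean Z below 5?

Model answer: Both methods infer a residue's importance from lost signal, which can also reflect changes unrelated to antibody contact. In PepSeq, a lone cysteine tends to reduce enrichment anywhere in the peptide, possibly through disulfides, and other flanking variants stray in both directions. These effects mislead when a call depends on one replacement or on a modest decline.

Here every position has all 19 replacements, and the parent is strongly enriched. Cysteine can supply only one of the twelve failures required, and each failure means a fall to near background. These are the conditions for which the counting rule is intended, whereas taking six positions presupposes how many are critical. Use the second method as it stands, with all 19 substitutions counted.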